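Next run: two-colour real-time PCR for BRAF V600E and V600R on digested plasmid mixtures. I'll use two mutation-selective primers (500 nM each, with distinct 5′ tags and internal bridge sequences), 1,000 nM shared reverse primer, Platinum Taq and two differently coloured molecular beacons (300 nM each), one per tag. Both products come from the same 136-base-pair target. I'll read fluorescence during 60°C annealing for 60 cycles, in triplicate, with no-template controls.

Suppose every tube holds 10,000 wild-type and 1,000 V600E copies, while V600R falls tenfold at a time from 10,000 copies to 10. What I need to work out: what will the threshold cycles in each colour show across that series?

Each beacon reports accumulated copies of its tag, so a threshold cycle reflects starting copies only if amplification stays independent until that colour crosses. Ideally, V600E would stay constant and V600R would come roughly 3.3 cycles later per dilution.

Mispriming on wild-type or V600E could mimic V600R, but selective feet and distinct bridges should keep that background late. Tubes containing both backgrounds without V600R would reveal it, whereas no-template controls would not.

The larger problem is that the products share most of their sequence. With 500 nM selective primers, the leading product can reach hundreds of nanomolar, where strands reanneal within seconds. They will also capture the rare product's complementary strands, obstructing priming and copying despite the different tags. Spare reverse primer does not prevent this. A trailing product need only lag by more than the roughly four to six cycles between threshold and plateau. Ten V600R copies trail 1,000 V600E copies by about seven cycles, so they will be caught before crossing.

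Expect V600E to stay roughly constant, perhaps slightly delayed at 10,000 V600R copies. V600R should be about normally spaced at 10,000 and 1,000, become vulnerable at 100, and at 10 give a flattened curve with a disproportionately late or unreadable threshold. I would not rely on a log-linear series. Limit each selective primer to roughly 50–100 nM, keeping the reverse primer in excess, so the abundant product stops doubling earlier, and compare against the same V600R dilutions without V600E.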